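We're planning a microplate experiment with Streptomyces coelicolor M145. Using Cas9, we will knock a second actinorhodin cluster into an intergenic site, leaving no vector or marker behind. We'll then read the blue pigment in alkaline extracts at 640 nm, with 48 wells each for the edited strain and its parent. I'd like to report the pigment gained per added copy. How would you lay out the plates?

Reserve wells for a third strain, carrying one verified copy at your knock-in site and lacking the corresponding native genes. Even a markerless insertion changes the cluster's surroundings along with its copy number, and extra wells cannot untangle them. Relocation alone can raise Streptomyces titers, but not every lab finds that, so measure it here.

Spread several independent clones of each genotype across the plates. Relocated minus parent gives the gain from the moved construct. Report two-copy minus relocated as the pigment gained by having the native copy as well.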